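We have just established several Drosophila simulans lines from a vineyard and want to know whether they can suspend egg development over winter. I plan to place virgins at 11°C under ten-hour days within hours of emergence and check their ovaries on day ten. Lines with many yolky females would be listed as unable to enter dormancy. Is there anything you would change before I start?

Replace day ten with a time course. In D. melanogaster treated this way, about half the females have yolk at one to two weeks, yolk is scarcest near three, and about half have it again by six to nine without rewarming. A single date could therefore miss a temporary arrest. Your species may behave differently, so establish each line's curve. Dissect four independent groups of ten at weeks 0, 1, 2, 3, 4, 6 and 9, scoring any chamber at stage 8 or later as positive. Judge each line by the depth and duration of any trough.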